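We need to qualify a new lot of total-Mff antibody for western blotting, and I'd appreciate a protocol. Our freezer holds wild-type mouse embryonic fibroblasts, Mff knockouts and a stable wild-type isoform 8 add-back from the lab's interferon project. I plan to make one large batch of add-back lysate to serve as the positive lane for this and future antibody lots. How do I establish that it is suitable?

A quick blot of the add-back alone could mistake a cross-reacting band for Mff, so the knockout lane is your essential comparison.

The line's origin may suggest another concern. Stable wild-type Mff in these fibroblasts can carry heavy S146 phosphorylation and fail to restore antiviral cytokines, which matters when the cells serve as a rescue control in a signaling experiment. Your lysate only has to contain Mff for a total-protein antibody to detect. Confirmed expression is the right standard.

1. Grow all three lines to similar density. Wash with cold PBS and lyse on ice in RIPA buffer with protease inhibitors.

2. Clear the lysates by centrifugation in the cold and measure protein with a BCA assay.

3. Heat in reducing sample buffer and load about 20 µg of each on a 12% gel. Include two or three dilutions of the add-back, since its expression may exceed the endogenous level. Prepare a duplicate set of lanes.

4. Transfer, and check even loading with a total-protein stain.

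5. Probe one set with the old lot or another trusted Mff antibody, and the other with the new lot. Keep blocking, washing and imaging conditions the same.

6. Look for a band of the size expected for your construct, allowing for any tag, that appears in the add-back and is missing from the knockout. Wild-type cells may show several specific bands because Mff has multiple splice isoforms.

7. Choose an add-back loading that gives a clear, unsaturated signal, and record it for later lots.

If the trusted antibody shows the specific band, accept the lysate. Freeze single-use aliquots at −80 °C alongside matching knockout lysate, and use that pair to qualify each lot.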